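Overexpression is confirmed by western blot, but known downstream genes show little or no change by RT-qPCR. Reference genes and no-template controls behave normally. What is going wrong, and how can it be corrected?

Most likely the protein is either abundant in only a minority of cells or present but inactive, and a western cannot distinguish these. Start with immunofluorescence, which shows both the fraction expressing and the protein's location, alongside a treatment known to change your targets.

1. Too few cells express it. Nonexpressing cells dilute the response, especially for repressed genes. Improve delivery, or sort or select positive cells before extracting RNA.
2. The protein needs activating. Many factors require a ligand, phosphorylation or a partner. Add the relevant stimulus or use a constitutively active form.
3. The timing is wrong. Feedback can erase an early response, while indirect targets take longer. Sample about 6, 12, 24 and 48 hours after expression begins.
4. The construct is impaired. Sequence it, confirm the isoform, and try removing the tag or moving it to the other end.
5. The targets cannot respond in these cells. They may be silenced or already maximally regulated. Reduce basal pathway activity or use a cell type in which they are known to respond.

Patchy staining points to the first cause. Widespread staining with a working positive control points to the second, third or fourth. If the positive control also fails, check target primer efficiency, then suspect the fifth. Should overexpression still do nothing, knock down the endogenous protein, which may already be saturating.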